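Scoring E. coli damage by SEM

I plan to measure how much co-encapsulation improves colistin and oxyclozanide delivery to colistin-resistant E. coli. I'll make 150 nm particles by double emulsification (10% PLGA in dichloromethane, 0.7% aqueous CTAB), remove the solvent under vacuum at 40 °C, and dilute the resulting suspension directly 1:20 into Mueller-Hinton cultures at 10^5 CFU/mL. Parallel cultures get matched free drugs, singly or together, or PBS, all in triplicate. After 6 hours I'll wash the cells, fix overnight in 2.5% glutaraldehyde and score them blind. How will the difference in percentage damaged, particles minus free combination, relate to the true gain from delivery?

The difference will probably overstate the gain from delivery, and it could be large even if there is no gain at all.

The cause is the CTAB. Vacuum removes dichloromethane but leaves this cationic detergent in the suspension, which you add without washing. A 0.7% solution is 7 mg/mL, so a 1:20 dilution gives roughly 350 µg/mL, whereas tens of µg/mL typically inhibit E. coli. Some will bind to PLGA and broth components, but probably too little to remove that excess, and colistin resistance offers little protection at this dose. Only the particle cultures receive CTAB, and the pitted, collapsed cells it produces will be scored as drug damage. Washing the cells after six hours comes too late, and damage may be so near 100% that any real benefit is hidden.

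Wash the particles or switch to a milder stabiliser such as PVA, then measure drug loading and rematch the doses. Include identically prepared blank particles, alone and with both free drugs. Loaded particles versus blanks plus free drugs is the comparison that estimates the gain from encapsulation.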